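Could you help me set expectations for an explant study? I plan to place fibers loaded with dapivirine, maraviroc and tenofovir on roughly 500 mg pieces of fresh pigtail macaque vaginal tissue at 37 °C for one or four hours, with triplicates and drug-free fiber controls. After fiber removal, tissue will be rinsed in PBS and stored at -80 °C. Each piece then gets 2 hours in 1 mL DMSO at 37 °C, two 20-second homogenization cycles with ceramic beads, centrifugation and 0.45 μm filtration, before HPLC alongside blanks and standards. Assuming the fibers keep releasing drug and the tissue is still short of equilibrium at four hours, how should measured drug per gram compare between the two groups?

The four-hour explants should contain more of each drug per gram than the one-hour explants. With the fibers still releasing and the tissue short of equilibrium, drug keeps moving inward. As a rough guide, diffusion from a steady surface concentration scales with the square root of time and would give about twice as much, while uptake limited by a constant release rate would give nearer four times as much. A strong initial burst would narrow the gap. The three drugs need not share a ratio, since lipophilic dapivirine partitions into tissue much more readily than charged tenofovir, with maraviroc in between.

Could drug be lost to the tissue or beads, or degrade during extraction? To erase a twofold difference, recovery from the four-hour pieces would have to be half that from the one-hour pieces. Yet both groups have the same tissue mass, beads, solvent and extraction time, so they should lose similar fractions. Recovering 70% from each, for example, would leave the ratio untouched. If binding sites saturated, the lower-dose samples would lose proportionally more, which would widen the gap.

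Large losses are also unlikely. Even after dilution by tissue water, the extract is roughly 70% DMSO, which suppresses most enzyme activity and weakens hydrophobic binding. The beads offer little surface area, and two hours at 37 °C is mild treatment for these compounds. Incomplete recovery could make the absolute concentrations somewhat low, but it would not change their order.

The straightforward expectation therefore holds. You should measure more dapivirine, maraviroc and tenofovir per gram at four hours, plausibly by roughly two- to fourfold, with no drug detected in the drug-free fiber controls.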